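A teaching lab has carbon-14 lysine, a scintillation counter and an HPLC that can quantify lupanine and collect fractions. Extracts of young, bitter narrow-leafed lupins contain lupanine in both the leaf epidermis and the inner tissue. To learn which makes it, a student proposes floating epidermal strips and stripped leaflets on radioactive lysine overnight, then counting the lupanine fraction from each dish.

**1. Why could the two dishes give the wrong answer?**

Isolated lupin epidermis loses nearly all its alkaloids within hours, so a major producer can yield almost no counts. Counting the medium may not help, since the cells may have died or metabolized the product. Comparing lupanine in fresh and incubated strips reveals the loss.

**2. How should the tracer be supplied?**

Feed whole detached leaves continuously through their petioles. Harvest at least three each at 0, 6, 10, 18 and 24 hours. Only then peel the lower epidermis, freezing peel and remainder immediately. The remainder still includes the upper epidermis.

**3. What distinguishes making lupanine from receiving it?**

A source should tend to lead both in lupanine radioactivity per milligram of tissue and in specific activity, which is lupanine radioactivity divided by total lupanine. Count the lysine fraction too, because better precursor delivery could explain a lead. Rapid import remains possible, so confirm the location independently, for example by measuring lysine decarboxylase expression in fresh tissues.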